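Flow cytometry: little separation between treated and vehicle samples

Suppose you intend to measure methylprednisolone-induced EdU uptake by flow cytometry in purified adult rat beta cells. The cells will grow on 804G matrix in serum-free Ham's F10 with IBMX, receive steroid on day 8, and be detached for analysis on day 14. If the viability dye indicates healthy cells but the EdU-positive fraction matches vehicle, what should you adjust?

These cultures stop responding proliferatively to methylprednisolone by their sixth day, without losing viability. A passing viability stain therefore says nothing about responsiveness, and changing gates cannot reveal DNA synthesis that never took place. Prolonging a late treatment does not help either. Treat the result as inconclusive and repeat it with a fresh preparation.

1. Add 0.1–1 µM methylprednisolone at seeding or the next morning, with vehicle in parallel wells. This is the change that matters most. Day 3 is still early enough for DNA synthesis, but an increase in cell number is established only for dosing from the beginning.
2. Replace medium and steroid every 72 hours up to harvest. You can keep day 14 on the cytometer, because uninterrupted treatment sustains DNA synthesis through day 15.
3. Give 10 µM EdU for the last 72 hours. For an earlier harvest, allow about three days of steroid before labeling begins.
4. If you also need expansion, count live cells on day 1 and at harvest. Expect an increase of about half by days 12–15.

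If your design requires a start later than day 3, including day 4 or 5, test that schedule first. Divide one preparation and begin 1 µM methylprednisolone on day 1 in one half and on your intended day in the other. Treat each half for six days, include EdU for the final three, and give each its own vehicle control of the same age. This reveals a loss of responsiveness, but not the reason for it, which remains unknown.

If neither half responds, examine the cells, the dose and the EdU detection. If both respond similarly, the later schedule is usable for this particular steroid. If the later half responds weakly or not at all, move dosing to day 1 and continue it until your cytometer session.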